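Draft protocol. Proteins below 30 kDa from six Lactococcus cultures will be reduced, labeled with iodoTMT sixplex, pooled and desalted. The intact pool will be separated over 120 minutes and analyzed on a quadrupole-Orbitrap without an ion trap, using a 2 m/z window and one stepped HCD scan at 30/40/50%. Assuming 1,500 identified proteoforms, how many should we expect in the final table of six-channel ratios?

Comments. The draft relies on one activation to break two different sorts of bond. Unless both give way over the same energy range, tuning for one product sacrifices the other, and a long list of the first says little about the second. Backbone cleavage will supply the 1,500 names, but only tag cleavage can fill the table, so a forecast based on identifications will probably be much too high.

On a Tribrid, intact iodoTMT proteoforms need much harder collisions for reporters than for sequencing. Stepped HCD yields all six for about a quarter of cysteine-containing identifications, although those ratios look accurate. Separate scans, 25% CID and 80% HCD, raise this to about 60%. Your instrument lacks ion-trap CID and its energies may not correspond, so these figures need checking locally.

1. Forecast provisionally with 40% of identifications containing cysteine. The draft then gives 1,500 × 0.4 × 0.25, or about 150 quantified proteoforms.
2. Pilot it against a two-scan method, with moderate HCD for identification and HCD starting at 80% for reporters. This substitute is untested, so use 25% CID on a Tribrid if you can borrow one.
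3. For each method, count the cysteine-containing identifications that have all six reporters.
4. Adopt whichever quantifies more, even if it identifies fewer, and redo the forecast with its measured completeness.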